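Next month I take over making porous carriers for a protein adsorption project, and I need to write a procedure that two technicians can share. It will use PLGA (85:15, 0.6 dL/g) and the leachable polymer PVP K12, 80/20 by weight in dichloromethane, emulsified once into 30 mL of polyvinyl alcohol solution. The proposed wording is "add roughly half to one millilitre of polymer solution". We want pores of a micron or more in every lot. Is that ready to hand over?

This blend gives its largest pores within a narrow band of oil-to-water ratios, the oil being the polymer solution. At 2–2.5% by volume they are micron-scale, at 1% they are submicron, and by 3% they are small or absent. The proposed wording spans about 1.7–3.3%. Two people could both follow it faithfully and produce a porous lot and a dense one. I don't need to know the mechanism, which is still open, to see that the volume must be specified.

I will write 0.68 mL, near the middle of the band, and have both liquids measured. My procedure will read as follows.

1. Prepare 5 mL of solution containing 800 mg of PLGA and 200 mg of PVP in dichloromethane, and keep it capped.
2. Measure 30 mL of 0.5% w/v aqueous polyvinyl alcohol and inject 0.68 mL of the solution.
3. Run the homogenizer for sixty seconds at one agreed speed between 10,000 and 13,000 rpm.
4. Leave overnight at room temperature to evaporate, then freeze-dry.
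5. Rinse out the PVP and collect particles between the 40 and 100 µm sieves.

I also want instructions for a lot with overly fine pores, since that appearance can mean either too much oil or too little. The technician should make four batches, at 1%, 2%, 2.5% and 3%, from one bottle of stock with identical vessels and speed. Scanning electron micrographs should include broken particles to reveal anything under a skin. A central peak is repeated and locked in, a peak at the edge calls for more ratios on that side, and no trend means adjusting PVP or etching.

If the project later needs more open carriers, I will specify 2% with extra PVP, or a 0.5–3 minute etch in 0.25 M sodium hydroxide and ethanol (30/70 v/v), quenched by fiftyfold dilution in water. Today I will strike out "roughly half to one millilitre" and put in 0.68 mL.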